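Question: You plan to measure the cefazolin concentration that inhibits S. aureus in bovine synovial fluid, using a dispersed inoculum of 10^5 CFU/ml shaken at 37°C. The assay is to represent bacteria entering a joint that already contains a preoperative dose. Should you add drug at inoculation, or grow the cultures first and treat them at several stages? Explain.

Model answer: These bacteria change their physical form during incubation, and in such systems the time of treatment can determine what is treated. Shaken cultures may hold 5–30 µm aggregates at about 6 hours and visible clumps at about 9, which may respond differently. Laboratories' results are mixed, so anyone modelling established infection should check the timing and test both sizes.

That difficulty requires a period of growth before the drug arrives. In the joint described, the drug is there first, so there is no preformed aggregate whose size needs matching. Growing the cultures beforehand would model treatment instead of prophylaxis.

Add cefazolin at inoculation, as usual. Prepare the dilution series in synovial fluid, include a drug-free growth control, incubate for 24 hours, and centrifuge the plates to read the minimum inhibitory concentration.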